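Dear colleague,

When an inhibitor disturbs two processes that shape one measurement, we tend to charge the whole effect to the target on its label.

Consider BAPTA-AM, which binds calcium and is used to ask whether cells need calcium to destroy damaged mitochondria. The usual dose can halt the general disposal machinery as well. Mitochondria then linger for two reasons, and the specific requirement looks too large.

Or consider measuring cellular recycling by counting fluorescent dots after blocking their breakdown. With prolonged treatment, counts can shift even in mutants lacking that recycling pathway, possibly through side effects. Any extra dots get scored as recycling. Both cases bear on your plan.

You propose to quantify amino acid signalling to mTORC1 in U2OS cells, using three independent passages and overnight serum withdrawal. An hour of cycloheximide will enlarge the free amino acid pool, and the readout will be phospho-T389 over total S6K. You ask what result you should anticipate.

Your enlarged pool corresponds to the captured calcium or the preserved dots. The counterpart of their side effects is an hour in which no decaying protein is replaced. I expect a stronger band, but part of it may reflect lost inhibitors, making the cells seem more responsive to amino acids than they are.

One casualty is NPRL2, which helps GATOR1 suppress mTORC1. Its half-life is around 15 minutes when tagged and overexpressed. We don't know how much its loss contributes, so buildup alone cannot claim the increase.

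Please starve the cells of amino acids for 50 minutes and supply them directly for 10. If you need cycloheximide, measure NPRL2 alongside S6K from five minutes onward. Merely shortening the pulse is unsafe, since ten minutes could remove over a third.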